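A rat that ignores a filament pressed to its chin is easily scored as numb. But filament sets made for paws stop at about 15 grams, and the chin of a feeding rat often takes more. Stiffer filaments reveal the withdrawal that the usual set misses.

Activity that survives an inhibitor is just as easily assigned to some other enzyme. With proteasomes, which break down cellular proteins, one subtype carries the targeted subunit but needs a larger dose, for reasons still uncertain. A minimal dose chosen on a sensitive subtype leaves that subunit's share underestimated.

Both mistakes come from letting the easiest target set the strength of the test. We ask users to bear this in mind with requests like the following.

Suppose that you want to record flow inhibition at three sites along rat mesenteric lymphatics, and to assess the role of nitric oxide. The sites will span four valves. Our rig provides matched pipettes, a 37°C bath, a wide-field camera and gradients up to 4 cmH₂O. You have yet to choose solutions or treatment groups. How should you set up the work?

Our gradient range is your filament set. It suffices for most two-valve segments, but probably generates too little shear in longer ones. Healthy segments with three or four valves rarely respond in ordinary albumin saline, so you could mistake good vessels for damaged or insensitive ones.

The parallels would suggest pushing harder, but larger gradients are an unproven remedy here. Instead, add 1 mM L-arginine to the 0.5% albumin saline filling the tubing, pipettes and lumen. Most long segments then respond, and you should describe the result as enhanced. Arginine competes with the nitric oxide synthesis blocker L-NAME and often defeats it, so book separate, unsupplemented vessels for blockade. For native dependence, test two-valve segments before and after 20–30 minutes in 100 µM L-NAME.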